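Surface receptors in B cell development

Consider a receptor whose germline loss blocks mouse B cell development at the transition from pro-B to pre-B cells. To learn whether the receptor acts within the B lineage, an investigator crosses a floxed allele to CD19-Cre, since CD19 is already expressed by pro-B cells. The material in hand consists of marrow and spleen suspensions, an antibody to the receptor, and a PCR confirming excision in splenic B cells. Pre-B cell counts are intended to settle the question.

Those counts can be interpreted only after establishing when the receptor disappears. Cre must accumulate, both alleles must recombine, and existing protein must decay or be diluted. Cells may pass the transition in the meantime, and excision in the spleen says little about their earlier state. Thymic iNKT cells illustrate the danger: they are scarce in germline Il2rb knockouts, yet develop normally when PLZF-Cre deletes the gene.

Begin by measuring excision separately in pro-B, pre-B, immature and mature cells, using a reporter within the allele or DNA from sorted fractions. Next, stain the receptor and calculate from the fluorescence intensities at each stage:

Fraction remaining = (deleted − background) / (stage-matched control − background).

Expect a germline-like block only if most cells lack protein before the transition. Also follow the deleted proportion within each animal, since a decline with maturation suggests that escapees are being favoured. Run germline mutants alongside.

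If pro-B cells retain receptor, normal pre-B counts leave its intrinsic role unresolved. Timing differs among drivers, alleles and proteins, so each combination requires its own measurements.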